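When a comparison changes, which side moved? In calcium imaging with Fura-2, the reading is a ratio of signals excited at two wavelengths. Unequal fading can drag it downward, so a cell seems to recover faster than it really does.

Similarly, when mutant and normal B cells share a mouse, the mutants may seem to divide much faster, although much of the gap comes from their neighbors slowing. The mechanisms differ, but both readings depend on a comparator whose good behavior was taken on trust.

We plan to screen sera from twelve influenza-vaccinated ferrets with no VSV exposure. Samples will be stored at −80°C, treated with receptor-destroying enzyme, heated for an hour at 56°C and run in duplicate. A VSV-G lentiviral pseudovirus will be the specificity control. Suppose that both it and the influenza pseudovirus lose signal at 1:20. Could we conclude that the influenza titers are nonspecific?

That verdict trusts the comparator to respond only to general interference. Like the fading channel or the slowed neighbors, VSV-G may move for reasons of its own, and we would discard good sera. Ferret sera can neutralize it even after this preparation. The observation is unexplained and thinly documented, so check as follows.

1. Run several immune and pre-immune sera over all dilutions against the target, VSV-G and RdPro, the first-choice control envelope for ferrets.
2. Express each background-subtracted signal as a percentage of its own no-serum value.
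3. If both controls fall, investigate cytotoxicity or general inhibition.
4. If pre-immune serum inhibits the target, investigate residual inhibitors or prior exposure.
5. If RdPro stays flat and pre-immune serum spares the target, the control's drop is probably peculiar to VSV-G. Keep the titers and adopt RdPro.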